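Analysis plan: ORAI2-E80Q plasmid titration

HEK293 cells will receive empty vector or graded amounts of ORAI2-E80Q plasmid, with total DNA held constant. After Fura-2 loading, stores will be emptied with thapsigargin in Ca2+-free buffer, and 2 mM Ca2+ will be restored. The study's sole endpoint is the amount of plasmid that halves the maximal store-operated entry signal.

A flat add-back can overstate a pore mutant's block of agonist-evoked oscillations, and claims about those need a zero-entry control in the oscillation assay. Our endpoint is maximal entry after full depletion, which the add-back reports directly, and a halved signal is well within its range.

We will therefore calculate the baseline-subtracted add-back peak, average it for each independent transfection and normalize it to same-day vector controls. Flat traces will be listed as below detection. We will fit response against plasmid amount and report the half-inhibitory amount with its confidence interval.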